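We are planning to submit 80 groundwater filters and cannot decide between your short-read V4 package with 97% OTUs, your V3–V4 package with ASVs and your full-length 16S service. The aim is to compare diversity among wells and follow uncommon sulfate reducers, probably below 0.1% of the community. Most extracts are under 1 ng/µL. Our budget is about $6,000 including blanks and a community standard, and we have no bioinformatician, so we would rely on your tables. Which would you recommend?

I'd choose the V3–V4 package with ASVs. It separates close relatives that 97% OTUs merge and gives tables with fewer spurious taxa. Full-length is better for species identification, but usually costs more per read and is less forgiving of dilute DNA.

Aim for 100,000 usable reads per sample, giving about ten reads for a taxon at 0.01%. Include six field and extraction blanks and two standards diluted to match your extracts. Those 88 libraries allow about $68 each, so confirm that the quote covers this depth, low-input preparation and contaminant screening. Ask for both unfiltered and mildly filtered tables, since an abundance cutoff raised until the standard shows only its expected members could erase your sulfate reducers.

Send your weakest extracts first. If they amplify poorly, ask about V4 with ASV analysis. Keep some DNA for dsrB qPCR, which tracks scarce sulfate reducers more quantitatively.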